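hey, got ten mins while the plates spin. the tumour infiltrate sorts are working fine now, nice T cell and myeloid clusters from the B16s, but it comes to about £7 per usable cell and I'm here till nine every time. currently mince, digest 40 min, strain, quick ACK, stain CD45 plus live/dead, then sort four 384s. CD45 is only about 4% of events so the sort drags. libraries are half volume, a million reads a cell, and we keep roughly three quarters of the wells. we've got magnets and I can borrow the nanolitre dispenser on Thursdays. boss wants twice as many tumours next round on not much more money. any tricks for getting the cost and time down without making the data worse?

Yes, enrich with CD45 beads to shorten the sort, and sequence less deeply to cut the bill. I'd make those two changes first, then miniaturise.

1. Do CD45 positive selection after straining. With Miltenyi-type beads, that's usually 10 microlitres per ten million cells for 15 minutes in the fridge. Going from 4% to 50% or better means at least tenfold fewer events to get through, and you can probably drop the ACK. Keep the live/dead and CD45 stains, check your antibody still stains well after the beads, and filter just before the column because B16 clogs readily.
2. Aim for about 250,000 reads per cell. Downsample your existing data first and check that the subsets and genes you care about survive, including TCR recovery if you use it. If they don't, try 500,000.
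3. Use the dispenser to try quarter-volume libraries or smaller, comparing one plate with your current recipe. Tagmentation is usually the best saving. Sorted plates keep at minus 80, so sort any day and use Thursdays for libraries and making lysis plates ahead.
4. Spread the plates over more tumours, since extra mice usually buy more power than extra cells. If T cells get scarce, add CD3 and CD11b and sort quotas, recording the true frequencies by flow. Mix treatment groups on each plate.

Before switching, split one digest and sort an enriched and an unenriched plate. Compare pass rate, genes per cell and the T cell to myeloid ratio, watching for lost macrophages. If the beads skew things, try a fast yield sort on CD45 followed by a single-cell sort into plates.

I'd leave the digest alone, and keeping three quarters of wells is respectable. You're spending about £8,000 a round, so doubling the cells needs roughly £3.50 each. That's plausible with both fewer reads and smaller volumes, but check how your last invoice splits between reagents and sequencing before promising the boss.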